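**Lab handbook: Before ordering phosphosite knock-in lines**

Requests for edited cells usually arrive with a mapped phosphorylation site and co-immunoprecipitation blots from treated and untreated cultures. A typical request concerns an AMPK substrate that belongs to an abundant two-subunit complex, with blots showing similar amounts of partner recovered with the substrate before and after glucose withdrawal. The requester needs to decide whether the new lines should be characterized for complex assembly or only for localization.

Such blots come from beads that collect substrate whether or not AMPK is attached. If AMPK holds one complex in a hundred, even complete partner loss there lowers the band by only 1%. Before dropping assembly from the project, do the following.

1. **Immunoprecipitate total AMPK from both conditions.** This choice matters most, because it isolates the complexes the kinase is touching.
2. Pilot the buffer and allow milligrams of lysate, because recovery is low and fleeting interactions may be lost altogether.
3. Probe for kinase, substrate and partner beside IgG and input lanes, since background or expression changes can distort faint signals.
4. Compare partner/substrate and substrate/AMPK. A drop in the first alone indicates altered composition, whereas proportional loss of both subunits means less binding.
5. Repeat with kinase inhibition to test whether activity is required.

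Keep assembly assays if composition changes, remembering that preferential capture of unpartnered substrate looks the same. The approach rests on limited work with Akt, so confirm that the partner disappears from AMPK eluates when the substrate is knocked out.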